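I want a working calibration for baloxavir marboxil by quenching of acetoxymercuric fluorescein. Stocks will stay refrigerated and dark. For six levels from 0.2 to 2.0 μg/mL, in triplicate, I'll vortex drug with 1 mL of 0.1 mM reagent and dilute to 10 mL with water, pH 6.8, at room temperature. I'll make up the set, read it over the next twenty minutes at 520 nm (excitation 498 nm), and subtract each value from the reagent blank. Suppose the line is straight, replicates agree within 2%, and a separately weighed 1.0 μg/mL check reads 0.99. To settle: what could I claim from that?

My first question is whether the signal holds still while I read it. If the complex formed slowly or broke down, each flask's age would be mixed up with its concentration. Binding at an accessible mercury centre is usually fast, though, so I expect it to settle during mixing and dilution. My results would also test this. With eighteen flasks read over twenty minutes, substantial drift should tend to separate replicates, bend the line or displace the check. Reading in concentration order could hide some drift in the slope, but the check would then have to be read at a conveniently matching age. With 2% agreement and a check within 1%, I have little reason to suspect a timing error that matters.

Next I wonder whether the reagent could run short. It is 10 μM in the flask, while the drug, at about 572 g/mol, spans 0.35–3.5 μM. That leaves nearly a threefold excess at the top for one-to-one binding, and the straight line shows no practical saturation.

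I also consider pH, since fluorescein emission is sensitive near 6.8 and water offers little buffering. But every flask gets the same reagent and diluent, and micromolar amounts of an essentially neutral drug should hardly shift the pH. Erratic differences would have shown in the replicates.

I could therefore claim a working linear calibration for baloxavir marboxil from 0.2 to 2.0 μg/mL in these solutions, with repeatability of about 2% and 99% recovery of a separately weighed mid-range check. I can use it with the same conditions and twenty-minute reading window, running a fresh blank and check with each batch. Longer standing times, between-day performance and selectivity in tablets or plasma would be separate claims needing their own measurements.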